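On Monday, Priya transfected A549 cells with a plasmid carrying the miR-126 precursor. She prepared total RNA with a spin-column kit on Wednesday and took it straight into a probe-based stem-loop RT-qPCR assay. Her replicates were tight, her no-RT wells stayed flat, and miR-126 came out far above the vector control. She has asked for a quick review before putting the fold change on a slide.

Repeat the measurement on DNase-treated RNA before quoting a number. Plasmid survives the column and can register as mature miR-126. Flat no-RT wells do not exclude this, since most of that signal requires reverse transcription.

Digest 5 µg with 4 units of DNase I in 20 µL of buffer with RNase inhibitor for one hour at 37°C, alongside an enzyme-free aliquot. Add EDTA to 5 mM, heat at 75°C for 10 minutes, and assay both. Inflation is roughly 2^(ΔCt treated − ΔCt mock), with ΔCt meaning target minus reference. Present the treated result.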